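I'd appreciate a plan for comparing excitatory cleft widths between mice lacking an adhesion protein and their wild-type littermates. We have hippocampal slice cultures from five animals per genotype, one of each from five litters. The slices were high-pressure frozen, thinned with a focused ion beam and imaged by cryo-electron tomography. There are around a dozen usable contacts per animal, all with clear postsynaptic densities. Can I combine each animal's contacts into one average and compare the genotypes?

Yes, one average per animal is the right summary for these data.

I would answer differently for terminals released by homogenizing tissue. That leaves a mixture of sealed postsynaptic compartments and open patches, and clefts at the patches can be wider by something like a third. A genotype that altered the mixture could then seem to alter spacing, so you would analyze the classes apart. Your synapses were frozen within their slices. Any spine that ends at a lamella surface was cut after vitrification had fixed its membranes in place, so no such sorting is needed.

Here is how to proceed.

1. Have someone code the files, so that you select and measure without knowing the genotype.
2. Retain well-vitrified contacts with presynaptic vesicles, a prominent density and two sharp membranes. Avoid the damaged layers next to the milled surfaces.
3. Process every volume with the same calibrated voxel size and filtering, and segment both membranes across the region facing the density.
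4. Sample the separation at regular intervals along the local membrane normal. An oblique line would exaggerate it.
5. Use the same landmarks throughout and name them in your methods. The clear gap is about 4–5 nm smaller than the distance from one bilayer center to the other.
6. Reduce the samples to one mean per synapse, and then to one mean per mouse. Contacts from the same animal are not independent replicates.
7. Subtract the wild-type value from the knockout value within each litter. Run a paired t-test on the five pairs, and give the average difference with its 95% confidence interval.

Plot the animal means with littermates joined, and show individual synapses faintly behind them. You can interpret a consistent difference as an effect of genotype on cleft width in these slice cultures.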